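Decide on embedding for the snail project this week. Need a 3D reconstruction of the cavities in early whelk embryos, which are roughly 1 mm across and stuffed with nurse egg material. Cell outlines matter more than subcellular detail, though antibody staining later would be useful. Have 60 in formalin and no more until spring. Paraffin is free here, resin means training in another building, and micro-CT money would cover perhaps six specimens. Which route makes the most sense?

I'll use serial paraffin sections, backed by micro-CT on a few embryos. Paraffin should show cell outlines and keeps antibodies possible, while the scans reveal whether sectioning has distorted the cavities. The main risk is crumbling nurse egg material, so I'll pilot first.

1. This week I'll process four embryos, oriented in agarose, with graded ethanols, xylene and three 30 minute wax changes at no more than 60 °C. I'll clear two briefly and two for 12 to 16 hours. Overnight xylene can help yolky early Xenopus embryos cut better, possibly because yolk exchanges solvents slowly. That may not hold for whelks, so I'll keep whichever time gives more intact sections.
2. I'll cut at 7 µm onto charged slides, about 145 sections each, and stain with H&E. If the yolk shatters, soaking the block face on wet ice should help. I'll log every lost section to keep the spacing right.
3. If cavities and outlines survive, I'll scan one embryo in liquid after about a day in 1% Lugol's iodine, checking contrast and shrinkage at 1 to 2 µm voxels before paying for five more. Sectioning those same embryos afterwards gives me an alignment reference for Fiji's TrakEM2.
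4. If the yolk still tears or outlines are unclear, I'll train in glycol methacrylate resin and cut at 2 to 3 µm. It holds yolk better but is poor for antibodies, so I'll ask about training dates now.

I'll also move 15 into 70% ethanol today for immuno, since prolonged formalin masks epitopes. That leaves 35 for the main series and mishaps.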